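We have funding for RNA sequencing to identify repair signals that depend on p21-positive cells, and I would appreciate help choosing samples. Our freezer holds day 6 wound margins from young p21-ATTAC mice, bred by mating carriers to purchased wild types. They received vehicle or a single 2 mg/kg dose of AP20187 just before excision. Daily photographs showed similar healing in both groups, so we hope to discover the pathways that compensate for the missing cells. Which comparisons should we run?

The usual approach is to compare drug with vehicle and interpret the differences as consequences of cell loss, but your samples may have lost very few cells. Your carriers are heterozygous. That single dose can slow repair in homozygotes while doing little in heterozygotes, probably for lack of caspase. Establish ablation before paying to study compensation.

1. Determine breeder zygosity with a PCR that distinguishes inserted and empty loci. Alternatively, use genomic qPCR against a reference gene, where 2^(−ΔΔCt) is about two for homozygotes relative to a known heterozygote.

2. Produce homozygotes for both arms. To obtain 24, plan on about 96 pups from heterozygous pairs, 48 from homozygote-by-heterozygote pairs, or 24 from homozygous pairs.

3. Repeat the same injection shortly before excision, ideally with heterozygotes alongside. Add wild types given drug, plus a separate day 3 dosing group to test timing.

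4. Express daily wound area as a fraction of day 0, judge the effect on days 1–3, and measure the regrowing epidermal tongue in early sections.

5. At about 24 hours, count cells containing p21 protein in the dermis and epidermis separately. Transcript levels cannot substitute, because unwounded skin already stocks the message. If only dermal cells disappear, restrict your conclusions to them.

6. Seek independent support with the p21 inhibitor UC2288, giving 10 mg/kg on either days 0–2 or days 3–5.

Once depletion is confirmed, sequence margins from drug-treated and vehicle-treated homozygotes collected during the first three days. Stored message starts yielding p21 about 90 minutes after injury, and the cells matter most early, so day 6 tissue could miss the signals you want.

Support for the dosage explanation is limited, and not every lab sees the same pattern. Run the staining as a small pilot and choose your sequencing cohort from what it shows.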